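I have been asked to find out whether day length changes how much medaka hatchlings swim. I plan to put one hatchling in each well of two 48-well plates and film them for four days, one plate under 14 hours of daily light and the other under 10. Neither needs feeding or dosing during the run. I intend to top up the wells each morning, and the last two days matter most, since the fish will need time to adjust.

Those last days worry me. Zebrafish larvae stay robustly active for longer under optical adhesive film than in open wells refilled daily, without apparent harm. Daily salt swings from evaporation and refilling may be responsible, but I can choose by performance whatever the cause. Medaka might need more oxygen, so I will first record siblings sealed and open for all four days, excluding wells with bubbles. I will compare survival, final-day activity and day/night contrast. If sealed hatchlings do at least as well and bubble losses are affordable, I will seal both plates.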